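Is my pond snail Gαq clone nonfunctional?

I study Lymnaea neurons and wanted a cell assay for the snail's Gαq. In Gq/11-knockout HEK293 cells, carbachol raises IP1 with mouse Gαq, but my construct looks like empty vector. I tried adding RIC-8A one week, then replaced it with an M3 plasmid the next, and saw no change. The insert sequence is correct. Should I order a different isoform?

**Best answer:** Flat curves like these can arise when two obstacles, possibly poor folding and weak coupling, each suffice to hide the signal. Nematode Gαq can need RIC-8A and extra M3 simultaneously, so your separate attempts exclude neither. Cotransfect 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish, then titrate carbachol. Experience across labs is mixed, and snails may differ, so verify this beside single-addition and no-addition dishes, each with a control lacking Gαq. If everything remains flat, examine expression and localization before reordering.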